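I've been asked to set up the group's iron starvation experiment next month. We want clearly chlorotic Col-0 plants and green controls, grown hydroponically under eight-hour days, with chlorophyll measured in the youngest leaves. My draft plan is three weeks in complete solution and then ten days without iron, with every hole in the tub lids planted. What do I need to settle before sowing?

I need the volume per plant before I can count out seeds. Filling the lids is tempting, since more roots ought to use up stray iron sooner. Yet iron-starved Arabidopsis stays greener when many plants share the solution, so I would be weakening the symptom I'm supposed to deliver. I'll budget 100–400 ml for each plant and cover the spare holes.

Next comes the recipe. Part of the yellowing is caused by a build-up of manganese and zinc, and it eases when both are diluted. My iron-free mix must therefore contain the usual amounts of both, along with enough sulphate.

Could I keep the full lids and add more of those metals? Crowded plants do have less of them in their leaves, but that hasn't been shown to be what keeps them green. Thinning is the fix I can rely on.

Controls will get the same volume per plant and fresh solution on the same days. I'll order more tubs today and get my replicates from those.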